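A quick look at early signalling can make a blood donor seem a strong responder to the immune messenger IL-13. Yet some donors' B cells carry plenty of a shortened receptor, which fires that first signal while suppressing later responses.

Pathologists face something similar in mouse prostate tumours driven by the MYC gene. Glands often lose their muscle sheath before they invade, so counting bare glands overcounts invasive cancer. In both cases, a milestone is mistaken for the destination.

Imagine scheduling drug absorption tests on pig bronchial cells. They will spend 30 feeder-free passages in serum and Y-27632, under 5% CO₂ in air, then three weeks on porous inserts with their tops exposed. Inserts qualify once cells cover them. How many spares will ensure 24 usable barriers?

Coverage, like the first signal or the missing sheath, precedes the event that counts, so it can overstate the yield. Here the shortfall is severe. For reasons unknown, cells expanded this long in ambient oxygen look healthy but almost always detach within about a fortnight of exposure, even if oxygen is then lowered. Spares would fail with the rest.

Schedule the expansion at 2% oxygen from isolation onward, then differentiate at ambient oxygen, keeping Y-27632 in the medium. Evidence is limited and late cultures vary, so allow a three-week pilot at passage 30. Set the number of spares from the fraction of inserts that still hold high electrical resistance at its end.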